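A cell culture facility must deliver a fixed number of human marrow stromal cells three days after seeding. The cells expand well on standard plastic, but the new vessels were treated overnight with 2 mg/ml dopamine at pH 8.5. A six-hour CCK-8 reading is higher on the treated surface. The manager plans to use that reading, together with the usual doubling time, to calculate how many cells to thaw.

Start from signal S = qN, where q is activity per cell and N is cell number. If a fraction a of the seeded cells attaches and doubles every T hours, then approximately N(t) = seeded cells × a × 2^(t/T).

Contact with polydopamine alone tends to raise a, lengthen T and leave q unchanged. The ratio of coated (c) to uncoated (u) signal is therefore

R(t) = (a_c/a_u) × 2^[t(1/T_c − 1/T_u)].

The attachment gain is collected once, whereas the negative exponent keeps growing. Expect R above one for roughly 12 hours and below one over 24–72 hours. The manager's calculation keeps the gain and omits the slowdown, so the harvest would fall short. Harmlessness of free polydopamine offers no protection.

Results differ among laboratories, so pilot both surfaces, taking DNA-based counts at 6, 24, 48 and 72 hours and checking that blank-corrected S/N matches. During exponential growth, calculate T = elapsed time × ln 2 / ln(final count/initial count). Estimate a from the early count. Then seed target / [a_c × 2^(72/T_c)] cells, staying below confluence.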